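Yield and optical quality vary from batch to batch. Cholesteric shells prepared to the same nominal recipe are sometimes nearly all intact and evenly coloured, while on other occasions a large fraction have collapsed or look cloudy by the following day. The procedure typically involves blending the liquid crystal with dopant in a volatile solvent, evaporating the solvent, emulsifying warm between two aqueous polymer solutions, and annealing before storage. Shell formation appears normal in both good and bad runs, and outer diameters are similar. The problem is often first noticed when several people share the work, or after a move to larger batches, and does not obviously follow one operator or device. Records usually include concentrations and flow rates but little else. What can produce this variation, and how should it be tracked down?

Residual solvent is the likeliest cause. Larger batches dry more slowly in the same vessel, and people judge dryness differently. What remains lowers the clearing point and alters the pitch, so shells can form normally but cross the transition during routine annealing, then break or turn cloudy on cooling.

Next comes thermal history itself, since larger volumes heat and cool differently and waiting times vary. Also consider osmotic mismatch from evaporation of warm solutions, which swells or shrinks the cores, and polymer that is incompletely dissolved, aged or from a different lot. Crystals would point to undissolved or precipitated dopant.

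The quickest check is to measure each blend's clearing point against a thoroughly dried reference. A low or broad transition that rises with further drying implicates solvent. Then split one suspect blend, dry half as a thin layer under warm vacuum to constant mass, and run both halves with the same device and solutions. Anneal half of each, and count intact shells immediately and the next day. If extra drying cures it, you have the cause. If only annealed samples fail, check their actual temperature and stay about 5 °C below clearing. If all fail, make fresh aqueous phases and compare their osmolalities.

If your polymer is PVA, 80 to 89% hydrolysed grades can let shells burst on cooling from isotropic. Where clearing is unavoidable, test a grade of 98% or above, which may preserve the shells, though not their even colour.

From then on, require a clearing point within about 0.5 °C of the reference, and record batch mass, drying conditions, polymer grade, solution lots, temperatures and waiting times.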